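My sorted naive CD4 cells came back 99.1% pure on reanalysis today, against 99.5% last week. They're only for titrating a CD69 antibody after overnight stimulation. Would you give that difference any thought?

No, both are excellent sorts. A gap of 0.4 percentage points is ordinary variation from gate placement, a little debris or the small number of events collected on reanalysis, and it won't affect which CD69 antibody concentration works best.

Go ahead and stimulate them. Keep some cells unstimulated and mix them back in just before staining, so that each dilution has clear negative and positive populations for comparing separation.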